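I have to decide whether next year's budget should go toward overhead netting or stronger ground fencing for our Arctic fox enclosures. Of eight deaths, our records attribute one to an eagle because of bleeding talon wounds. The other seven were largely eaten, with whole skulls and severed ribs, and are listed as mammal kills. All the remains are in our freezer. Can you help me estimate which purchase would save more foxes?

Reexamine those seven first, because eagles can leave skulls whole, sever ribs and eat the evidence of their attack. Thaw the heads and look inside the mouths, where feathers from a defensive bite may persist. Have any identified, then check under the nape and shoulder skin. Count hemorrhagic talon wounds as eagle kills, eagle feathers in the mouth without evidence of another killer as probable kills, and feeding damage alone as undetermined. These criteria have unknown error rates, so consult any footage and compare the purchases with and without probable cases.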